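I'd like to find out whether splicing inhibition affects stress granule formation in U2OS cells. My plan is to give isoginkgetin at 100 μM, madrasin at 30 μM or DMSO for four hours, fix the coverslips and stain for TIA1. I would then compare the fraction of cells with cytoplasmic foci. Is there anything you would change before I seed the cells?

Run every treatment with and without arsenite (0.25 mM, final 30 minutes). Isoginkgetin nearly abolishes arsenite-induced granules, which unstressed cells cannot reveal. A shortage of cytoplasmic mRNA is the likely reason, although the drug might instead affect translation or condensation.

Madrasin alone gives TIA1 puncta that are not canonical stress granules. Co-stain any drug-induced foci for eIF3b, eIF4B and RPS6, and separately test cycloheximide and ISRIB, using arsenite granules as controls. Madrasin puncta lack all three markers and resist both drugs. Weigh those results together before naming your foci.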